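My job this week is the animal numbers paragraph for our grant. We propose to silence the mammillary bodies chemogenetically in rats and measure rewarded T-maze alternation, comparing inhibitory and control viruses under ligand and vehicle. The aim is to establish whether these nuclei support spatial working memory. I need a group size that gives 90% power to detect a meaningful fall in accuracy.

The effect size depends on the task, so I must settle that first. Standard alternation misses the deficit from subicular inhibition, probably because rats fall back on cues within the maze. Turning the maze between runs reveals it. Mammillary silencing may or may not follow suit, and I could be budgeting around an insensitive test.

I need a pilot with both groups pretrained on both versions, followed by interleaved sessions at one delay. On rotated trials, we will turn a cross maze unpredictably by 90° or 180° either way after the sample, block north, start from south, and reward the room location opposite the sample. We keep rotation if it widens the deficit while controls stay comfortably above chance. If the standard version shows the deficit equally clearly, it will suffice.

Rats per group come to roughly 21 × (SD/Δ)² at two-sided 5% significance. Here SD describes individual ligand-minus-vehicle differences on the chosen task, and Δ is the smallest worthwhile group difference in them. I will request pilot animals plus a provisional main cohort, to be recalculated afterward.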